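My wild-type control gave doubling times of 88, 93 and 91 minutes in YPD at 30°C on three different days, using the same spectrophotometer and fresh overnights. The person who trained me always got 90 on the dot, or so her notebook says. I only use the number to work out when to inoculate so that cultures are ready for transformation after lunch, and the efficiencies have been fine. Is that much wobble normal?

Yes, that's entirely normal. Your values average about 91 minutes and all fall within about 3% of that, which is good agreement and just right for wild type in YPD at 30°C. Small differences in pipetting, aeration and which readings you fit easily account for it, and her 90 was probably rounded.

Keep planning with 90 minutes. Over two doublings, your fastest and slowest days differ by only ten minutes, and the lag coming out of the overnight will vary more than that. Diluting to an OD600 of about 0.2 in prewarmed YPD at nine should give you roughly 0.8 to 1.0 by one o'clock. With your efficiencies fine, there's nothing to change.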